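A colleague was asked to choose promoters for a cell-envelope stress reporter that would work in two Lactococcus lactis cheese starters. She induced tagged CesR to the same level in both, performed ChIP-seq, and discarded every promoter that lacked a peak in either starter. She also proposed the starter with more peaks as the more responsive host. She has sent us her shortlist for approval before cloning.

The shortlist may omit usable promoters. Matching CesR levels leaves room for around fivefold differences in phosphorylation, which can conceal binding in either starter. Nor does a longer peak list establish greater activity.

Before cloning, she should profile both starters under modest and fourfold stronger induction, with accompanying Phos-tag measurements. She should reinstate promoters meeting uniform criteria in each starter at either dose, then weigh each site's enrichment against phosphorylation, assessing non-promoter peaks separately. This effect is not seen consistently, so she should check it by mapping binding in the more phosphorylated starter without its kinase.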